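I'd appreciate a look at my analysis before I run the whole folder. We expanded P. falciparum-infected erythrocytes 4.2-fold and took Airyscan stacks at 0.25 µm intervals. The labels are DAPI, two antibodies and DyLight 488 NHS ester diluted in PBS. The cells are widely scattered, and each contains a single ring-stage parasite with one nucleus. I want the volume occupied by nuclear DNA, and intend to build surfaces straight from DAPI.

Thresholding DAPI alone is the standard route, and its weakness is that closely packed nuclei can fuse into one object. That matters in segmented schizonts. There, you would apply the ester in 3% bovine serum albumin/PBS to reveal nuclear rims, then subtract that channel from DAPI. Your nuclei each sit alone in well-separated cells, so there are no neighbours to divide. Go ahead with the stacks you have.

1. Keep nuclei that lie completely within the stack and have unsaturated signal.
2. Apply the same automatic thresholding rule to every DAPI image and create the surfaces.
3. Overlay a selection on the raw slices, confirming that each follows one nucleus and excludes stray specks.
4. Export the volumes. Either label them as expanded or divide by 4.2 cubed, roughly 74.
5. Describe the result as DNA-stained volume, and state the staining buffer in your methods.

Leave the green channel as an anatomical reference. Having been applied in PBS, it reflects protein density, and subtracting it could remove real nuclear signal.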